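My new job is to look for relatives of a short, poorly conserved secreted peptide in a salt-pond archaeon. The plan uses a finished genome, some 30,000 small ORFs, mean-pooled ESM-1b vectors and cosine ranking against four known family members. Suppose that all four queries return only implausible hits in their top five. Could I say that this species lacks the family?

Those would be four searches sharing one yardstick, each against a huge background. Agreement means little when the trials have a common blind spot, since the same target can be outranked each time.

My yardstick is blind to vector length, which may carry family information. The explanation is untested, but cosine can miss bacterial microcins with every query. If that extends to archaea, I'd be reporting a false absence. Results elsewhere are mixed, so I need my own check.

I'll add each known member in turn to the complete ORF set and query with the other three. I'll compare cosine with Manhattan and Euclidean distances on unnormalized vectors, looking for top-five recovery. Then I'll search with a metric that passes. If none does, the result is inconclusive; if one does and still finds nothing new, I'll write "not detected".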